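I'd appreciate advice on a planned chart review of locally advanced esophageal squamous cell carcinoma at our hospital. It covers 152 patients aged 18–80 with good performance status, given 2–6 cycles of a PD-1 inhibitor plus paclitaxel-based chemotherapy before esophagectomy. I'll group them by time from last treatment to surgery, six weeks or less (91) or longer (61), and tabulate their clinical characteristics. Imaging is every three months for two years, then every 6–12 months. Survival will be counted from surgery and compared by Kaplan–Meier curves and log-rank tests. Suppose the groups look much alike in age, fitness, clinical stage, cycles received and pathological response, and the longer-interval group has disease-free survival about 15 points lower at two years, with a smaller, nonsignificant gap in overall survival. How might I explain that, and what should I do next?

Timing wasn't randomised, but age, fitness and stage would need to differ substantially to produce 15 points, and yours are similar. Counting from surgery shifts the clock by only weeks, probably worth a point or two. Residual tumour regrowing or seeding during the wait is plausible, although charts may miss why surgery was delayed. Overall survival could lag because deaths follow recurrences and provide fewer events.

Next, fit a Cox model with prespecified pretreatment covariates, examine the interval continuously, record reasons for delay and seek replication elsewhere. Report that waiting beyond six weeks was associated with poorer disease-free survival, which the recorded characteristics are unlikely to explain, with causation still unproven.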